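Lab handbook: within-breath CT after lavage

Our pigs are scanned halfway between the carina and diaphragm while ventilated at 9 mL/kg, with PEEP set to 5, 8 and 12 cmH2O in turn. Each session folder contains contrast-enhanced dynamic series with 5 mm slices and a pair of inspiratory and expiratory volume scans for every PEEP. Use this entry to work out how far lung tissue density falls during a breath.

Expect the raw fall to be an underestimate. Density in this part of a pig's lung usually increases towards the hila by about 3 HU/mm, so the tissue that inspiration pushes into the plane is denser than the tissue it replaces. Experience elsewhere is mixed, so check each preparation.

1. Select three adjacent slices recorded simultaneously during ventilation. Breath holds allow additional recruitment and may change the gradient.
2. Remove large vessels and bronchi using one rule throughout, because even small inclusions move the mean.
3. Regress inspiratory mean density on slice position to find g, positive for a cranial rise. Take most care here, since its sign decides whether motion hides or exaggerates the fall.
4. Deformably register expiration to inspiration in the volume scans, inspect the alignment, and record the slice's mean caudal displacement, d. Do this at every PEEP, as movement may differ.
5. Examine ventral-to-dorsal bands separately, because an average conceals uneven movement. Expect most in the middle third after lavage, and in the middle and dependent thirds in healthy lungs.
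6. Calculate tissue change = observed change − g × d, using inspiration minus expiration. This removes the incoming tissue's contribution. For instance, −70 HU with g = 2.5 HU/mm and d = 4 mm gives −80 HU.
7. Compare tracked-tissue and fixed-plane changes in the volumes, because the correction has not been directly validated. They should differ by approximately g × d.

If the necessary scans are missing, label a fall in density or atelectasis as a fixed-plane measurement that is probably conservative. Treat small inspiratory rises in density or blood fraction as possible artefacts.

Never use the difference between the dynamic slice and whole-lung scans as a motion correction, since it can also include regional and breath-hold effects. Measure g afresh whenever the level, posture or injury model changes.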